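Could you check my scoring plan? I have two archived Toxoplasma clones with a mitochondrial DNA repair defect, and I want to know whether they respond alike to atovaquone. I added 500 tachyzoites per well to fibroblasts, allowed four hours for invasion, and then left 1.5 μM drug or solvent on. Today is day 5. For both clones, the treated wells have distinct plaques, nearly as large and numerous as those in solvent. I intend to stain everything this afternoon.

The usual approach is to count at days 5–7, which can score slowly growing survivors as dead. That matters when a mitochondrial mutant leaves treated wells without plaques but with healthy vacuoles, and such wells need about 12 days under drug.

Both of your clones have already made plentiful, nearly full-sized plaques in atovaquone, so go ahead today. Waiting would only risk merging them. Fix with methanol, stain with crystal violet, and calculate each clone's survival as 100 × treated plaques / solvent plaques. Growth this early suggests resistance in both.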